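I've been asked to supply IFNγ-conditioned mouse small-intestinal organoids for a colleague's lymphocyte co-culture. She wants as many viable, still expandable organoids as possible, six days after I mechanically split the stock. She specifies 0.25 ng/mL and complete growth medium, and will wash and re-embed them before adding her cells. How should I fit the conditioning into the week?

Cytokine carrying over to her lymphocytes is the concern most people would raise, but her washing and re-embedding address it. I'm more interested in having two demands, disruption and stimulation, fall on the same cells. When one closely follows the other, survival can suffer more than either would suggest. Immunologists stimulate the brain's outer membrane before digesting it, because the reverse order reportedly leaves fewer live cells, perhaps through digestion stress.

Splitting is my equivalent of digestion. Conditioning at once would shrink her supply, and I might blame the dose she chose.

I can simply space the steps apart. Fresh fragments establish less well even at 0.25 ng/mL, whereas fragments rested for 90 minutes escape that loss. I'll allow a full day without cytokine, then condition from day 1, with fresh medium on day 3. Five days in IFNγ can reduce stem cells, so I'll stop after four and keep them in plain medium until handover.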